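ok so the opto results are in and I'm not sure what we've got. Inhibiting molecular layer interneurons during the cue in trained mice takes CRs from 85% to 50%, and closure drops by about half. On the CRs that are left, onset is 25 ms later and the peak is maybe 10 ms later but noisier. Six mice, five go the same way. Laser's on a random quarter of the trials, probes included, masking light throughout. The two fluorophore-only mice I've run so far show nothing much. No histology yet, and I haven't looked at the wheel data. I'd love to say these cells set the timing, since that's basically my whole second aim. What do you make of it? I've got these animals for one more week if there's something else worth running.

You have promising evidence that these cells contribute to CR expression, but it doesn't yet show that they set timing. A response half the size crosses a fixed threshold later, which could explain both the onset delay and some of the lost CRs. Small, randomly timed eyelid movements also pass the threshold and make up more of what you score when true CRs drop, which could give you both a later onset and a slightly later, noisier peak.

Check that today by plotting amplitude against onset and peak time for laser and control probes, looking for small responses scattered across the window. Include trial amplitude in both timing models and show the unadjusted effects too, since adjustment can hide a real change in both size and timing. Compare amplitude-matched probes within each mouse, and scale traces to their own peaks, though scaling won't remove random movements. If the delay survives among large responses of similar size, you have a timing effect worth pursuing. Look at the wheel data too, since slowing on laser trials could itself shrink CRs.

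I'd spend the week on brief pulses, around 50 ms, early, midway or late in the cue, plus one before it. Keep the laser on a quarter of trials, enrich those for probes, and pool four or five sessions. A peak shift at matched amplitude would support timing, whereas a dip that follows the pulse suggests ongoing drive. Include laser-only trials to catch movements at light onset or offset, and use a remaining session for lower power, which gives better amplitude overlap.

Run the fluorophore controls identically, adding more if you have them, then check expression and fiber placement in everyone before interpreting the sixth mouse. If only amplitude changes, framing the aim as whether these cells control timing or strength still gives you an answer.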